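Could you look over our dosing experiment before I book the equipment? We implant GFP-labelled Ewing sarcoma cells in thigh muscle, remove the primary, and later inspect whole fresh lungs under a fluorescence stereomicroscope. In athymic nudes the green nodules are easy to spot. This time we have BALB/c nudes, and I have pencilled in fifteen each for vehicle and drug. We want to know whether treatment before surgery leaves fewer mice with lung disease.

Your stereomicroscope shares a weakness with luciferase imaging: a deposit must reach a certain size to be seen. BALB/c nudes may develop metastases about as often as your old mice, yet keep them so small that both arms look clean. I would therefore make tissue sections the primary readout.

1. Start with about ten untreated BALB/c nudes, ideally beside athymic nudes. The evidence concerns luminescence and is inconsistent across labs, so you need to test your own optics and cells.
2. Operate at 0.8–1 cm³ in both strains. Slow arrival at that volume warns of smaller lung lesions.
3. Photograph each lung, then fix it whatever you see. Read evenly spaced H&E levels, logging presence, number and size of foci separately.
4. Calculate what share of section-positive lungs showed green foci. That is your microscope's sensitivity.
5. Set group sizes from the section results. If controls run near 60%, you need about 23 evaluable mice each to detect a drop to 20%, so fifteen is too few.

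If fluorescence must remain the endpoint, stay with athymic nudes.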